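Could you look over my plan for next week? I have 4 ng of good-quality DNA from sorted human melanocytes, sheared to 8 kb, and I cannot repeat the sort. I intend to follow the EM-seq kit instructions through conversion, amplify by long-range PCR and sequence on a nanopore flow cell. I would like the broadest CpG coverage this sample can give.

Change the denaturation before APOBEC. The kit's 20% formamide at 85 °C lowers long-fragment yield, probably through heat-induced breaks, and PCR cannot restore lost molecules.

Elute your protected DNA from the beads in 6.6 µL and mix with 13.4 µL formamide, giving about 67%. Hold at 80 °C for 10 minutes, then chill at once. Build the 100 µL deamination reaction in that tube without a cleanup, as APOBEC tolerates the carryover.

Expect more library. Improved complexity is less certain, so compare duplicates under both conditions at matched depth using practice DNA.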